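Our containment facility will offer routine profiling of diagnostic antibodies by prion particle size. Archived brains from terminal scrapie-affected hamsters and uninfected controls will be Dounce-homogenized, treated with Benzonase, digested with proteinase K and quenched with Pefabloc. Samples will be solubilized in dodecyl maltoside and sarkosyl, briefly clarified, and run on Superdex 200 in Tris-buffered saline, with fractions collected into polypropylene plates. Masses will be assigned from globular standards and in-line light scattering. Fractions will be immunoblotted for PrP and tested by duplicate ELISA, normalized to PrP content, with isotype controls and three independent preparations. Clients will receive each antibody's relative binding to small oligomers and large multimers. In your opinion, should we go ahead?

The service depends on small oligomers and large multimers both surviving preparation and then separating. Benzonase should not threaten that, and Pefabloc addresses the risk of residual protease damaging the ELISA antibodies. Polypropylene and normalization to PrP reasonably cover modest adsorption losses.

What, then, establishes that a late fraction contains small particles? Globular calibration assumes no interaction with the resin, which is doubtful for sticky, lipid-anchored aggregates entering detergent-free saline. Large particles could be held back and emerge with the sample's detergent micelles, at an apparent mass of only a few PrP molecules. Those micelles could also dominate the light scattering, so both sizing methods might agree and both be wrong. The ELISA would then report oligomer binding from wells containing mostly multimers.

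Size results for prions are mixed across labs, so this risk has to be checked on your material. Before offering the service, size the load and peak fractions by sedimentation velocity alongside standards. Also repeat the column with both detergents in the running buffer, where a shift toward the void would suggest adsorption. Offer the comparison only if sedimentation confirms distinct small and large populations.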